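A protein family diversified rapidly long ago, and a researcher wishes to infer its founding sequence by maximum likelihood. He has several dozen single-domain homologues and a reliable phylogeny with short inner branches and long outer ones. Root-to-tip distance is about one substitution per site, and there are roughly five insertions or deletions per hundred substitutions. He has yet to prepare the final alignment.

**Question 1. Will using his phylogeny as the guide tree improve the answer?**

That depends on the program. PRANK gains at every depth. Under these conditions, PAGAN and Clustal Omega tend to gain at most nodes but lose near the root, even when the phylogeny is exactly right. For his target, those two should generate their own guide trees.

**Question 2. What should he run?**

His first choice should be MAFFT L-INS-i (`--localpair --maxiterate 1000`), which usually beats phylogeny-aware aligners for the deepest ancestors. His second should be PRANK with his phylogeny. Each alignment goes untrimmed into marginal reconstruction with likelihood-based indel inference, using the reliable phylogeny both times.

**Question 3. How should he judge conflicting ancestors?**

He should call conflicting sites uncertain and doubt a conspicuously long sequence. Reconstruction seems to tolerate wrongly merged columns better than wrongly split ones, which probably add false residues. Because this guidance has only simulation behind it, he can verify it by evolving artificial sequences along his tree and seeing which pipeline best recovers their known root.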